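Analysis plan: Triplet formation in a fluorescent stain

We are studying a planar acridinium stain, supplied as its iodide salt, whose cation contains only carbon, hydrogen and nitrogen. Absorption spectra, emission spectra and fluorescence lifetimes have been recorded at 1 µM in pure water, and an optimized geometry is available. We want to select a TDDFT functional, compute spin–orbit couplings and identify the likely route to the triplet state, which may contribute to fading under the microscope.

We will use a conventional benchmark of the lowest singlets and nearby triplets. Such a benchmark falls short when iodine is bonded directly to a dye's π system. High-lying excitations from the iodine lone pairs then supply the strong spin–orbit coupling, and functionals with little exact exchange put them much too low. Here the iodine is a counterion, and at 1 µM in water the salt is essentially fully dissociated. The chromophore has no C–I bond or iodine lone pair, so there is no reason to extend the calculation to such states.

1. We will model the cation alone in continuum water and confirm with a frequency calculation that its geometry is a minimum.

2. We will obtain ADC(2) reference energies in a triple-zeta basis for the singlets in the first absorption band and all triplets below or slightly above them. About five of each will be the starting count.

3. We will repeat the calculation with B3LYP, PBE0 and M06-2X, keeping the basis and solvent treatment as consistent as possible. We will apply the Tamm–Dancoff approximation if the production calculations will use it.

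4. We will pair states across methods by their transition orbitals, then tabulate energies, oscillator strengths and couplings. Couplings between ππ* states should be a few cm⁻¹ at most.

5. We will select the functional that best reproduces the measured absorption and the reference ordering and singlet–triplet gaps near S1. B3LYP is acceptable if it does best on these criteria.

6. We will optimize S1, compare the predicted emission with experiment, and recheck gaps and couplings along the relaxation path and for small out-of-plane distortions.

7. We will report the accessible triplets with the most favorable gaps and couplings as the likely acceptors. If the two best functionals disagree on the route, we will report it as unresolved.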